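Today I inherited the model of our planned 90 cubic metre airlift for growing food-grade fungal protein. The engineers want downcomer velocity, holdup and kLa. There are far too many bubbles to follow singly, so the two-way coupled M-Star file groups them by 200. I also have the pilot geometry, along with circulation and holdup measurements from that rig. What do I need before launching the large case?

All the motion comes from bubbles, so my first concern is how much of their force reaches the broth. A parcel containing N bubbles transmits the fraction N^(n−1), where n is the third-law coupling exponent. M-Star's default has been 0.5, and I'll check whether this file uses it. If so, I am transmitting about 7%. Even parcels of 50 would cut circulation roughly in half. Meanwhile, gas would stay in longer and add area, leaving a believable kLa.

First, I'll put n at 1. Trying to escape through smaller parcels would be expensive and would still sacrifice around a third of the velocity at N = 10.

Second, I'll find the smallest N our computing budget allows. The savings flatten as parcels grow, while the underestimate of kLa worsens.

Third, I'll use the pilot geometry, or something smaller, for an N = 1 benchmark. Time-averaged velocity, holdup and kLa each get their own comparison. I expect full coupling to reproduce the velocity there.

Fourth, I'll try the large vessel and watch for an unstable surface or cells with gas fractions over one. Full coupling may put too much force into single cells. Dropping to 0.9 might help, but with 200 bubbles that discards about 40% of the force.

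Fifth, if I must stay below 1, I'll hold n fixed, run several parcel sizes and fit mean velocity as U = U₁N^β. Plotting ln U against ln N gives ln U₁ as the intercept, and U₁ estimates individual tracking. I need my own β for this vessel and exponent. Such a long extrapolation may be poorly constrained, so I'll label it rough.

Finally, I'll validate N and n as a pair against the pilot measurements, and against plant measurements once they exist. A lower exponent might mimic real swarm effects in a large, heavily gassed vessel, but the evidence is thin. One matching mixing time would not validate my downcomer velocities or justify that exponent elsewhere.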